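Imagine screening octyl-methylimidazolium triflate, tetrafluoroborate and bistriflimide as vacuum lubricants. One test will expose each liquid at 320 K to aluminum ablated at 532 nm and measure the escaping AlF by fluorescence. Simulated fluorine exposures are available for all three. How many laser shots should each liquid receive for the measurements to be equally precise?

Aluminum must reach fluorine and form AlF that escapes. Write the signal per shot as S = kE, where E is simulated exposure and k absorbs everything else. Relative to bistriflimide, r = (k/k₀)(E/E₀).

Exposure predicts r only if k equals k₀, which fails here: r is about 1/10 to 1/15 for triflate, yet near 1 for the much less exposed tetrafluoroborate.

With background-dominated noise, signal-to-noise scales as S√N, so N = N₀/r². Since k is unknown, determining E takes independent evidence. Measure r by alternating each liquid with bistriflimide at about 42 J/cm², where triflate is quantifiable, and assign shots accordingly.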